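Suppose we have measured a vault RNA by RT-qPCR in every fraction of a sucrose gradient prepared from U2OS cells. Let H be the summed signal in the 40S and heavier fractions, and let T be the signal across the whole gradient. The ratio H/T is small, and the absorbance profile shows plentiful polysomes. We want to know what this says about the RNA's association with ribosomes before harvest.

Calling the RNA free would confuse absent binding with lost binding. If a share B starts bound and a proportion S survives handling, H/T ≈ B × S. Cross-linking raises S, but light treatment can leave it well below one. Hence, increase formaldehyde through 0, 0.5, 1, 2% and beyond, for 10 minutes at room temperature, until H/T plateaus or lysis becomes limiting, provisionally near 2%. Quench, then sonicate, because fixed cells resist opening whereas their polysomes endure. Peak sharpness is not the criterion, so tolerate broadening. Since S remains unknown and bystanders may attach, report only comigration.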